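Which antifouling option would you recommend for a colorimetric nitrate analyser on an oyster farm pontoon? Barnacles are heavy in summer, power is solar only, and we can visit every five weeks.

I'd use passive, copper-free protection: a plastic guard with a biocide-free silicone foul-release coating, ahead of a 0.45 µm polyethersulfone filter in a plastic holder. It still fouls in slack water but wipes clean. It draws no power, and the optics are internal, so the intake is what matters.

Keep copper and its alloys away from the intake. Leached copper can make nitrate read substantially low with either cadmium or vanadium reduction, probably because copper(I) destroys the intermediate that forms the Griess dye. The bias varies with salinity, and onboard standards that bypass the intake won't show it. An open copper guard may interfere less than a copper filter, but no safe spacing is known. Oysters also accumulate copper.

Wrap the housing and cables in PVC tape so the barnacles peel off with it, and avoid biocidal paint. At each visit, rewrap and swap the filter and guard, cleaning the old guard ashore in vinegar. Choose a large-area filter, since silt may block it within five weeks.

If the analyser can run out of water, mounting it in a shaded, ventilated deck box leaves only the intake to protect. I'd skip UV because of its power demand.

Take a bottle sample clear of the intake before and after each service. A jump in the analyser's readings that the bottles don't share suggests the intake isn't lasting the interval.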